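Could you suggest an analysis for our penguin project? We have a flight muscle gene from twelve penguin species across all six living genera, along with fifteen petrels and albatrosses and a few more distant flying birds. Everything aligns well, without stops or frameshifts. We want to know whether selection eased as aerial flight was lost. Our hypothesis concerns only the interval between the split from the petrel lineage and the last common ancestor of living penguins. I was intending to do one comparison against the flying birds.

Your single comparison is the right design. With this many genera, I would normally check whether several lineages were being made to share one selection parameter, because one can dominate and give the wrong direction for the others. However, the interval you describe is exactly one branch, the penguin stem. No subclades are pooled in that test, and running the genera separately would answer a different question.

1. Label the stem branch as the test set in RELAX.
2. Assign the flying birds explicitly to the reference set. Keep all twelve penguin sequences, since they help to place substitutions on the stem, but leave the branches among living penguins unlabelled.
3. Fit ω(test) = ω(reference)^K, where ω is dN/dS, and use the likelihood ratio test against K = 1.
4. Report K with its p-value. If significant, a value under 1 means that selection eased, and a value over 1 means that it intensified.

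A lone branch may carry few substitutions, so failure to reach significance would be inconclusive. Word any conclusion as applying to that ancestral interval.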